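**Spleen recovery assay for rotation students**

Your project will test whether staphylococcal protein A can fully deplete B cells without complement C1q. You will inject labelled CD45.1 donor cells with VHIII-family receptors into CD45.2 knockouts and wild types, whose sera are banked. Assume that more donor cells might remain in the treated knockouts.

1. Thaw the sera and compare IgG levels, subclasses and protein A binding by ELISA. Protein A works through host IgG, so surviving cells could reflect the antibodies available.
2. When everything matches, replace C1q or acutely block it to test its direct involvement.
3. Otherwise, supply both genotypes with 1 mg of human polyclonal IgG intraperitoneally, 24 hours before donor cells. This raises the weak depletion of C1q-deficient mice about twofold, to normal. Do not swap in monoclonal VHIII-family IgG2a, because challenged animals can die rapidly.
4. Retain unsupplemented groups, and pair every condition with vehicle controls, to separate depletion from baseline recovery.
5. Challenge intraperitoneally with 1 mg of endotoxin-free protein A four hours after the cells, and collect spleens 72 hours later.
6. Score depletion as 1 − (treated count / mean matching vehicle count).
7. Follow a remaining gap with replacement or blockade. A closed gap cannot exclude a masked role, so describe C1q as "not needed when this IgG is given".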